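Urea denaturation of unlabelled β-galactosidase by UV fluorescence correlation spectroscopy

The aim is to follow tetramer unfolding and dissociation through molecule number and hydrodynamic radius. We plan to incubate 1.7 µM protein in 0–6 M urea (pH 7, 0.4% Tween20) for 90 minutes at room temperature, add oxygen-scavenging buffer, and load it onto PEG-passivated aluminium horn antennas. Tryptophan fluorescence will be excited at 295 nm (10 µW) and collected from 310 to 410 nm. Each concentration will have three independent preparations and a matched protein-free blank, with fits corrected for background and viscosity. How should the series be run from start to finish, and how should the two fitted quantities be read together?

Urea changes tryptophan's environment, so the signal could change without any dissociation. Unfolding typically moves the emission peak from about 335 to 350–355 nm, which remains well inside the window, and urea is a weak quencher. Brightness may still change appreciably, but a uniform change cancels from the normalised correlation amplitude and does not alter diffusion time. It would matter only if the signal sank towards background, which is unlikely with about 150 tryptophans per tetramer at 1.7 µM. In mixtures, however, brighter species dominate, so mid-transition values are apparent averages.

The scavenging buffer could also dilute the urea and permit refolding, or add fluorescence if it contains enzymes. A small addition at matched urea concentration removes the first concern, and the matched blanks account for the steady background. They should also be checked for any correlation of their own.

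The series should use fresh urea to limit carbamylation, with staggered starts so that every sample receives 90 minutes. Scavenger goes in just before loading. Blank and sample are best recorded on the same antenna in short consecutive traces, with a native reference at the beginning and end to reveal corrosion or drift. Each fit gives a background-corrected molecule number and a diffusion time. Dividing that time by relative viscosity and scaling to the native tetramer, roughly 6–7 nm, gives the radius.

The two quantities should then be plotted together against urea. A rising radius at constant number indicates expansion of intact tetramers. A number rising towards four times the native value indicates dissociation, with brightness per particle falling accordingly. Radius may drop as subunits separate, but need not fall below the native value, because an unfolded 116 kDa chain can be larger than the folded tetramer. A falling number with a rising radius and bright spikes indicates aggregation. Read this way, the plan should distinguish unfolding from dissociation.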